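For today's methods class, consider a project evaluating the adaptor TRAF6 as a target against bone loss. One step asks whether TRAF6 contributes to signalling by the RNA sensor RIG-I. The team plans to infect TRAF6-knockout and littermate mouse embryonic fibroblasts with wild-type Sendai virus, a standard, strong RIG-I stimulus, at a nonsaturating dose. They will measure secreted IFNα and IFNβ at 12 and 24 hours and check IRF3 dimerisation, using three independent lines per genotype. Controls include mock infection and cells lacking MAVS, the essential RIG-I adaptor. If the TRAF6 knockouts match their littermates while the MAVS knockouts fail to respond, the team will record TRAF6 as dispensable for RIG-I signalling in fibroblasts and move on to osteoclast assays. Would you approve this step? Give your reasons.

The step turns on whether equal interferon responses could occur even if TRAF6 normally contributes to RIG-I signalling. Saturation could hide a partial defect, but the dose is nonsaturating. A peculiar cell line could mislead, but three independent lines per genotype make that unlikely. Another sensor could supply the interferon, but failure of the MAVS knockouts would exclude independent routes, and Sendai is known to favour RIG-I over MDA5.

The virus itself is harder to dismiss. From knowledge of Sendai biology, the wild type makes C and V proteins that antagonise interferon induction and signalling. The C proteins inhibit STAT signalling, which fibroblasts need to raise IRF7 and amplify IFNα production. If TRAF6 feeds a branch that the virus already suppresses, littermate cells would effectively lack that branch too. Both genotypes could then make the same amount of interferon through the remaining route, even if that amount is large. MAVS knockouts would still be silent because every branch needs MAVS, so that control cannot reveal the masking. This is a risk, not an established outcome, but neither replication nor a lower dose removes antagonists from infected cells.

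IRF3 dimerisation might seem to rescue the inference because it precedes interferon feedback. However, MAVS can reach IRF3 through other TRAFs, while TRAF6 is particularly associated with NF-κB and IRF7 activation. Normal dimers are therefore compatible with a real defect elsewhere. IFNβ does not fully cover that gap, since strong IRF3 activity can sustain it despite reduced NF-κB.

The proposed result would thus show only that TRAF6 is unnecessary for these outputs during this infection. Recording general dispensability could conceal an antiviral cost of a bone therapy.

Approval should be withheld as the step stands, with fair confidence. It should proceed once the same lines also receive a nonsaturating dose of transfected 5′-triphosphate double-stranded RNA, which activates RIG-I without viral antagonists, and NF-κB-dependent IL-6 is measured alongside the interferons. TRAF6 should be recorded as dispensable only if the genotypes match there too.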